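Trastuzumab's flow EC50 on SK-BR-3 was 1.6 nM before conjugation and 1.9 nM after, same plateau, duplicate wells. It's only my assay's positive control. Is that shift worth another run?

No. A shift from 1.6 to 1.9 nM is about 1.2-fold, well within normal variation for a flow titration in duplicate. With the plateau unchanged, your control has done its job, so record both values as comparable binding and carry on. I'd only investigate a shift beyond roughly two- to threefold or a clear drop in the plateau.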